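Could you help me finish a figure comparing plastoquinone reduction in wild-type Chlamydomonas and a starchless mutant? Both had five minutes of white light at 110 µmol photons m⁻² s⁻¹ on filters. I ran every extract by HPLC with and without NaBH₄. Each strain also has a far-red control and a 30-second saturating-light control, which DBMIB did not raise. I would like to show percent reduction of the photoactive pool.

A figure bounded at 100% could make your strains look identical when they differ. Your saturating control typically leaves around half of all plastoquinone reduced, but five minutes at your intensity can bring that to around two-thirds. Plastoquinol probably exchanges with stored plastoquinone over those minutes, although this has not been seen directly. Your DBMIB check supports saturation of the quickly accessible pool and places no limit on longer exposures.

Here is what I would do.

1. Divide each untreated plastoquinol peak by its NaBH₄-treated partner to get F, the fraction of total plastoquinone reduced.
2. Make F the main panel, showing each strain's own controls. Put the spectrum, intensity and duration in the legend.
3. In a second panel, plot 100 × (F − F_ox)/(F_red − F_ox), using the far-red and saturating controls respectively. Label it an index and keep every point above 100%.
4. Carry the control errors through, since the denominator may be only about 0.3.
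5. If either strain overshoots, follow F and total plastoquinone per cell over time to look for gradual recruitment or synthesis.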